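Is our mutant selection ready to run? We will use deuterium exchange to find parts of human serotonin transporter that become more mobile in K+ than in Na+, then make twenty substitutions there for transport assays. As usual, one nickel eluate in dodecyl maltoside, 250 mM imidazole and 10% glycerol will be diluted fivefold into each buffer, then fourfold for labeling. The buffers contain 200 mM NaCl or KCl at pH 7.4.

Most reviewers would ask about ionic strength, but with 200 mM of a monovalent salt on each side, yours is matched.

What holds me back is that the plan relies on a passenger from purification having the same effect in two different protein states. Pipetting guarantees only that they get the same amount. Wherever one state is susceptible and the other isn't, the passenger's effect appears on the difference map under the name of the intended treatment.

You would have 50 mM imidazole during equilibration and 12.5 mM during labeling. In this transporter, the susceptible state happens to be the potassium one, and the error is toward greater uptake, exactly what you are selecting for. You could spend months mutating sites whose apparent response to potassium requires imidazole.

Specifically, imidazole does little in Na+, but in K+ it raises exchange in transmembrane segment 1b (TM1b), part of TM5 with extracellular loop 3, TM10, and TM12 with the C-terminal helix. The mechanism is unknown, and no safe level has been established. You can't just strike those regions off, because loop 3 and a short intracellular part of TM12 also respond to potassium itself.

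Change the preparation before you run. Dialyze the protein thoroughly into each ion buffer with the same detergent and lipids, and verify ligand binding. If you hope to reuse older maps made by dilution, also label both states with imidazole added back at their carryover concentrations and matched pH. Choose your twenty sites from peptides whose K+ increase exceeds replicate error without imidazole, preferably at consecutive labeling times.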